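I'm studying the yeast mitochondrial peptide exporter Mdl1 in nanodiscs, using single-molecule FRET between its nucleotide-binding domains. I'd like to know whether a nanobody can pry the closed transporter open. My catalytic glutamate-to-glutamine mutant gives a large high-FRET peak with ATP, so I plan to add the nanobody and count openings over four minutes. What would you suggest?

Starting from the mutant is customary, but a large peak shows only that closure is common. Some such mutants reopen unaided as quickly as wild type, which you would credit to the nanobody.

First, without nanobody, measure closed occupancy and dwell time in 5 mM Mg-ATP and saturating peptide for the mutant and for wild type with and without 1 mM orthovanadate. Vanadate can fail too. Correct for irreversible dye loss using 1/τ_closed = 1/τ_observed − k_bleach. Choose a trap that clearly outlasts both untrapped protein and your four minutes, then compare opening rates with and without nanobody.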